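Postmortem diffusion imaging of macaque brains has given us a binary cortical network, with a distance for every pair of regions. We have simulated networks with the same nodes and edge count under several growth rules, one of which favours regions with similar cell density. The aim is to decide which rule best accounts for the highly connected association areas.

Start with how the edges arise. Connection probability falls with distance, so two near neighbours of a region are often linked, closing a triangle. Long edges are sparse among their many possible positions and close fewer triangles, but help determine which regions are hubs.

The customary score is max(KS) = max over m and x of |F_model,m(x) − F_data,m(x)|, where F is a cumulative distribution and m covers degree, clustering, betweenness and edge length. Region identities appear nowhere in it.

Now move edges while preserving length. The length term barely changes. Moving short edges should break triangles and shift the clustering distribution. Moving long edges can exchange one hub for another while leaving the distributions similar. The score therefore mainly tests short-range structure, and further measurements must follow.

1. Calibrate, because the support for this asymmetry is one human network. Progressively swap each edge once for an absent one of similar length, in shortest-first, longest-first and random order. Average the four KS terms and nodal degree correlation over about 30 runs.
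2. Restore region identity, which is the decisive step. Compute degree rank correlation and, per length band, recovery = shared/empirical edges and false fraction = unshared generated/all generated edges. Human cutoffs of roughly 30 and 90 mm need rescaling for macaques.
3. Since spatial smoothness alone can produce good scores, fit a distance-only rule and one using similarity between smoothed random maps.
4. Since real brains differ, compare pairs of animals at matched parcellation and density. Require a model to reach their range on both max(KS) and degree correlation.
5. Hold distance fixed to test the rule itself. Within narrow windows, 10 mm in humans, compare how often its most probable quarter of edges exist with the window's connection density. Chance performance at long distances argues for a new rule, as reselecting its outputs is unlikely to restore hubs.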